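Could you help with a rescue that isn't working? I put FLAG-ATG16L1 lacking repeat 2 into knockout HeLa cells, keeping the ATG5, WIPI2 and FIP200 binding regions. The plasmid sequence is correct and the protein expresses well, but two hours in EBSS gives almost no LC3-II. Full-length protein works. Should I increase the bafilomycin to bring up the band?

More bafilomycin is unlikely to help, because it only protects LC3-II that has already formed. Taking out one repeat breaks the WD40 propeller and leaves almost no lipidation. FIP200 binding can disappear even though you kept its site.

Make a construct lacking the entire domain, which should work better despite being shorter. Compare stable lines at equal expression, alongside knockout and full-length controls. Starve them for 0, 1, 3, 6 and 12 hours, normalize LC3-II to loading, and subtract each bafilomycin-free value from its treated partner.

Your mutant should stay near the knockout. The new construct may take several hours to respond, so your two-hour sample could make both look dead. Its basal degradation may also be poor, which you can test by azidohomoalanine pulse-chase in fed cells.

Then co-immunoprecipitate the three partners before and after starvation. Retained ATG5 with reduced FIP200 or WIPI2 suggests faulty recruitment.

Support for this pattern is limited, and reports on whole-domain deletion conflict, so establish the lag in your own hands.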